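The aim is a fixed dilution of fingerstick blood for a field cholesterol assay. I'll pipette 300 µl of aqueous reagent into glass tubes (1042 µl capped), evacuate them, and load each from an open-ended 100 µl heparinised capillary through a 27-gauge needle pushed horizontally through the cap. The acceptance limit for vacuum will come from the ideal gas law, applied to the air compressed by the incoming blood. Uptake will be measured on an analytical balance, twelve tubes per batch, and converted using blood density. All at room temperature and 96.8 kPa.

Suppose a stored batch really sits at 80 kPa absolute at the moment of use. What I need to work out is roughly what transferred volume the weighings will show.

The headspace is 1042 − 300 = 742 µl. Gas at 80 kPa reaches ambient pressure when compressed to 742 × 80/96.8, or 613 µl, so the tube could draw about 129 µl. The capillary holds only 100 µl. Once that has entered, the pressure is 80 × 742/642, or 92.5 kPa, leaving about 4.3 kPa of suction.

Surface tension could stall the last of the blood if it exceeded that margin. In a needle bore of about 0.2 mm, however, the meniscus resists with roughly 1 kPa, and the horizontal position adds essentially no hydrostatic head. Water vapour from the reagent also deserves a check, but its 2 to 3 kPa is already included in the stated 80 kPa. It tends to condense on compression, which slightly helps the draw.

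The capillary should therefore empty, after which air enters through its open end and uses up the remaining vacuum, adding negligible mass.

The weighings should show about 100 µl, or a gain of roughly 105 to 106 mg, perhaps less a microlitre or two retained in the capillary and needle. The batch is inside the ideal gas limit of about 83.8 kPa and gives the intended fourfold dilution.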